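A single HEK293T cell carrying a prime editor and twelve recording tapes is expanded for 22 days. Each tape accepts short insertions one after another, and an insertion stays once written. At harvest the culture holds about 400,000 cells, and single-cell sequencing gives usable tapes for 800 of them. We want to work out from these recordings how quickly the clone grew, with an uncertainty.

Start with the cells. If they divide at rate b and die at rate d, the expected population is exp(rt), where r = b − d. Sampling a fraction ρ at time T leaves a genealogy whose branching times carry information about r, although b, d and ρ cannot all be separated. Whatever distorts those times distorts growth.

Now add the tapes. Because insertions are ordered and permanent, an ancestor can hold only the leading edits common to all its descendants. A cell clustered into the wrong clade shortens that common prefix. An editing model reads a nearly blank ancestor as an early one, so if it cannot move the cell, it should push divisions toward day zero. This is the likely, though untested, reason that re-dating a frozen UPGMA topology can more than double inferred growth.

The procedure follows from this.

1. Let cells move while dates are fitted. Infer topology and times jointly, for example with SciPhy in BEAST 2, using per-tape editing rates, unequal insertion probabilities and an origin fixed at 22 days. Budget roughly two weeks, or accept less precision from a random subsample.
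2. If that costs too much, build UPGMA from order-aware distances, multiply every branch by 22/(root height), and fit a birth-death-sampling model with those times fixed. Its interval omits tree uncertainty, its dates may run early, and early saturation or changing editing rates can defeat it.
3. Estimate ρ as an effective parameter, because recovery may be nonuniform. Compare with a run fixed at 800/400,000 = 0.002, a constraint that can bias growth.
4. Report r with its interval.
5. Compare exp(22r) with 400,000 and ln(2)/r with the line's known doubling time. Time-varying models need both checks too, since unrealistic early growth can reproduce the count.

Simulations support joint inference of trees, but evidence on the growth errors is thin, so let these checks judge your own fit.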